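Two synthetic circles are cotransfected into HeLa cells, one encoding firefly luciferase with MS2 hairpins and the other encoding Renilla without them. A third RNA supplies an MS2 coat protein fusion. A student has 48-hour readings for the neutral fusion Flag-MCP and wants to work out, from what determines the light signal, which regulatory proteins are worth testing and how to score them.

Light is proportional to delivery × RNA persistence × translation rate. Dividing firefly by Renilla cancels delivery, so remaining output is (firefly/Renilla with effector)/(firefly/Renilla with Flag-MCP).

Anything lowering persistence or translation lowers this quotient, and neither requires the tethered protein to attack an end. Therefore, rank candidates by measured output. Begin with CNOT7 and DCP1A, expecting about 0.1 or less, against roughly 0.6 for YTHDF2 on plasmid-derived circles. Catalysis predicts little, as inactive CNOT7 represses while DCP2 appears ineffective.

Evidence is narrow and the mechanism unproven, so compare them yourself with hairpin-free controls.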